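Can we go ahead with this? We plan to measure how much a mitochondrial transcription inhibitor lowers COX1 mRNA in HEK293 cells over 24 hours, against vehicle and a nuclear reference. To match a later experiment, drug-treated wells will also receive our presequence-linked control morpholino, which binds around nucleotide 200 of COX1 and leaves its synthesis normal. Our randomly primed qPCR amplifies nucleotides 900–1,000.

People will ask whether the bound oligo obstructs the assay, but random priming and a distant amplicon take care of that.

The subtler issue is having a second reagent on the message you're counting. Even a non-cutting reagent can change an RNA's level when it prevents its use, and your drug would get the credit. Morpholinos that block the COX1 5′ end can strongly deplete the transcript in human cells. Findings on translation inhibition vary between labs, so check for that if you later use one.

That loss, however, goes with blocking translation. Yours binds internally and leaves synthesis running, and such a morpholino doesn't lower COX1 mRNA. Go ahead, giving the vehicle wells the same conjugate so that delivery is matched, and calculate 2^(−ΔΔCt) against vehicle as usual.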